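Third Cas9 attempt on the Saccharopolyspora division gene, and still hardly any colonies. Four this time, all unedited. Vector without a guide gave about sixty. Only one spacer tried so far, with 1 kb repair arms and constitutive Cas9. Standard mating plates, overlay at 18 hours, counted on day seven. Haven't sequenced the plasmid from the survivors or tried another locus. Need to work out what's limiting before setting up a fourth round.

My best bet is that Cas9 is cutting and the cells are dying without repairing from the template, leaving only escapers. Sixty colonies without a guide is also a weak baseline, so even a working construct might yield almost nothing. I can't call the gene essential yet.

1. Cutting may be outpacing repair. I'd move to inducible Cas9, ideally with a theophylline riboswitch to limit leakiness, establish exconjugants first, and then induce. Extending the arms to about 2 kb should help too.

2. Delivery may be limiting, made worse by Cas9 toxicity. A vector without Cas9 will show how much that costs. I'll scale up five to tenfold, use 10 to 20 mM MgCl2 in the plates, and compare overlays at 16, 20 and 24 hours.

3. The spacer may cut elsewhere or recut the repaired allele. I'll check that its target is absent from the template and unique in the genome, and build two more.

4. The mutant may be slow or inviable. Division mutants can come up late and fail to sporulate, so I'll keep plates for two weeks and propagate tiny colonies as mycelium.

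Before any more matings, I'll sequence the donor plasmid and amplify and sequence the guide, cas9 and target site from the four survivors. Damaged guide or cas9 sequences would support escape from lethal cutting. If everything is intact, weak cutting or expression becomes more likely.

Round four will then be a comparison using one batch of recipient: no Cas9, no guide, the current construct, two new spacers, and a dispensable locus with its own arms. If the control locus also fails, the system needs fixing. If a new spacer works, the old one was the problem. If only the control locus edits, I'll retry with a second copy of the division gene that the guide can't cut.

My fallback is ordinary double crossover with a marked suicide vector, or inducible CRISPRi if the gene looks essential.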